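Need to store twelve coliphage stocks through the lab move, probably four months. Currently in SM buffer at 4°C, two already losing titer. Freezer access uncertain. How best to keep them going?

I'd keep them at 4°C as fresh, high-titer, filtered stocks. Most coliphages manage four months that way easily, and steady refrigeration is safer than a freezer that might thaw.

1. Titer all twelve now. Regrow the two declining stocks, plus any below about 10^9 PFU/mL, aiming for 10^10, since dilute stocks tend to fade faster.
2. Spin out debris and pass through a 0.22 µm PES filter, because phage can bind to cell fragments and contaminants can spoil a stock.
3. Use SM containing about 8 mM magnesium and 0.01% gelatin, which limits losses on surfaces. For the two unstable ones, check for leftover debris or chloroform first, then try adding 2 to 5 mM calcium chloride. Leave chloroform out unless you know they tolerate it, as it inactivates filamentous and lipid-containing phages.
4. Make two sets in well-sealed glass or low-binding screw-cap tubes, protected from light. Leave one in a lab that isn't moving, and keep the originals.
5. Carry the other in a cool box with chilled packs, avoiding direct contact with frozen ones.
6. Titer everything on arrival and the two weak stocks monthly, regrowing any that drop more than tenfold.

If you can borrow reliable space at minus 80°C, add backup single-use aliquots in 15 to 20% glycerol, and thaw one beforehand to check survival. Avoid minus 20°C, particularly frost-free freezers. For fragile tailed phages, freezing infected cells can work better: let the phage adsorb to a log-phase host for about five minutes, add glycerol to 15% and snap-freeze before lysis.

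If refrigeration fails briefly, most will tolerate a few days somewhere cool and dark, so give the two weak stocks priority for any cold space.

Remember the host strains too. Take stab cultures with you and leave glycerol stocks with the backup set, because with the right host you can usually recover a stock from just a few surviving plaques.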